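A microbiologist might assume that a well-expressed reporter fusion travels wherever the native protein does. Yet some bacterial proteins enter host cells efficiently only when the reporter occupies one particular end. The other placement possibly hides a signal or disturbs folding, and yields a false negative.

The general point is that an attachment can cost a protein some function while leaving its abundance reassuringly normal.

**Worked case**

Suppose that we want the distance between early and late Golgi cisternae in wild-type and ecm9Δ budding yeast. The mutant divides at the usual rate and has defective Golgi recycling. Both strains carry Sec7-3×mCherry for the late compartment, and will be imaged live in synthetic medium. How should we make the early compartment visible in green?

We must again let a fusion represent a native protein, and brightness will not reveal obstructed function. The customary carriers, Anp1 and Mnn9, are vulnerable in their wall-building activity, as the bacterial proteins are in their delivery. A bulky tag probably weakens them enough to matter in ecm9Δ, where tagging can yield no strain despite normal growth beforehand.

Trying the opposite end, the bacterial remedy, would be insufficient. Both enzymes are also depleted from this mutant's Golgi. Overlooking dim early cisternae would inflate the distance from each late cisterna to its nearest visible early neighbour.

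We therefore select a marker outside the impaired pathway, preferably one already tagged in the mutant. Start with Yol107w carrying C-terminal 3×EGFP. Establish whether it marks early cisternae by colocalization with Anp1 in a separate wild-type strain. Then compare it with Sec7 in both backgrounds, and measure total and punctate fluorescence before calculating distances.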